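Can a drug hit its target and still give the wrong answer? Ranolazine blocks a sodium current that lengthens each electrical pulse in heart cells, so it ought to shorten the pulse. In mouse cells it lengthens it, probably by acting on other currents as well.

Methotrexate can reveal how folate metabolism helps stressed zebrafish insulin-producing cells recover from oxidation. Given throughout the stress, however, it hides that contribution, possibly by inhibiting a second enzyme. In both cases, the drug's net effect misrepresents its target's role.

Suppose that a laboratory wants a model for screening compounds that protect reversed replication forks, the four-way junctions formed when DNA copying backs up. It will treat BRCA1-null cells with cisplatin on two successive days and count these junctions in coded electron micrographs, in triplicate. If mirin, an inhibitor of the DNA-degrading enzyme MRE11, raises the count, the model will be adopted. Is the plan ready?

Here too, one drug response is to stand for one process, though any other process the drug disturbs will be folded into the number. The counterpart of those other currents is repriming, in which copying skips past damage and leaves a gap. It competes with reversal, the first cisplatin dose encourages it, and MRE11 acts on this route as well. Whereas the other drugs conceal a contribution, mirin could exaggerate one, launching a screen in cells with little degradation to prevent.

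The plan needs more, because mirin suppresses detectable gaps and may divert forks into reversal. It can therefore raise the count whether junctions were destroyed or seldom made. Late dosing helps with methotrexate, but no such fix is established here.

Instead, measure loss of newly copied DNA in labeled fibers, comparing one cisplatin dose with two. Count reversed forks under both schedules without mirin, including cells whose BRCA1, and hence fork protection, is restored. Intact fibers, extra gaps and reduced reversal even in protected cells point to scarce formation. Adopt the model only if its labeled tracts shorten and mirin prevents that too.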